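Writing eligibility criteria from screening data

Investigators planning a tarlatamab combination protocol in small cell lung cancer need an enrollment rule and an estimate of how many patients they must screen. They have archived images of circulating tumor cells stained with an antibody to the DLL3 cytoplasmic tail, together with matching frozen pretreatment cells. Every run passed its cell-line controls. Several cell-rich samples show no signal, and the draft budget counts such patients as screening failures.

Those patients should be classed as unresolved, with the result "cytoplasmic epitope not detected." Tarlatamab needs the extracellular domain, and a tumor with an alternatively spliced tail may retain that domain and respond. Passing controls cannot expose a patient-specific isoform. The draft could therefore turn away potential responders and overstate the screening required.

Resolve the archived negatives first. Stain the frozen cells with a validated extracellular antibody, preferably without permeabilization, and sequence the amplified tail region of the transcript next to a stain-positive control. Treat surface signal with altered splicing as a probable false negative. Treat absence of both domains with little RNA as low expression in that sample, and leave other combinations unresolved.

The number to screen equals the enrollment goal divided by the eligible fraction. Calculate it with unresolved patients counted each way to obtain a range.

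For enrollment, prefer an antibody matched to the drug's site, revalidate the cutoff, and forbid exclusion on a tail stain alone. Do not assume that many negatives will be reclassified. The mechanism is tentative, its frequency is unknown, and the follow-up tests await clinical validation.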